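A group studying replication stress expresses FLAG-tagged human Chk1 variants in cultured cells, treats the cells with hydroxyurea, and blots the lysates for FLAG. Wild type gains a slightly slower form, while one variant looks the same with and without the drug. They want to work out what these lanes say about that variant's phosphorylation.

The usual reading, that no shift means no phosphorylation, ignores the detection limit. Shifted signal is roughly the amount of Chk1 loaded times the fraction shifted. Overexpression and mutation can each lower that fraction, hiding a variant's band while wild type's remains visible. So collect more Chk1 and detect the phosphate directly. Immunoprecipitate from about 10 mg of extract, a fission yeast amount needing validation here, and blot for human phospho-S345 and FLAG. Score S345 phosphorylation undetectable only with no induced band, comparable recovery, responsive wild type, and blank S345A and vector controls.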